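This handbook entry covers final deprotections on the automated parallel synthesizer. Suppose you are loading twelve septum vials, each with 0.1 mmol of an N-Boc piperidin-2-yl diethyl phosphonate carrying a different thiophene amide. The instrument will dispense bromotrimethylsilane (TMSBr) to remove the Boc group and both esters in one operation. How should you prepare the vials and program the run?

1. Weigh 3-mercaptopropyl silica (3.5 equivalents) into every vial, because N-alkylation is expected with TMSBr alone.
2. Dry the loaded vials under high vacuum for at least 30 minutes, since water consumes TMSBr.
3. Dispense dry acetonitrile and triethylamine (6.0 equivalents), then stir for 5 minutes. Bench experience shows that the two additives together avoid the side reaction.
4. Chill the block to 0 °C before dripping in TMSBr (5.0 equivalents) in acetonitrile, to moderate the addition.
5. Program 12–48 hours of room-temperature stirring, so that all three protecting groups come off.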